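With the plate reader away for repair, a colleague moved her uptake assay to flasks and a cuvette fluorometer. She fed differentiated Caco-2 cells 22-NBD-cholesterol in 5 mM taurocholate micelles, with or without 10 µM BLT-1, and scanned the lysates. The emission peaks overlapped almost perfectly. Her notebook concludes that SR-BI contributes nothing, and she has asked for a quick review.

That conclusion could dismiss a major uptake route. Whichever instrument reads these lysates, expect BLT-1 to spare NBD while removing over 60% of 21-methylpyrenyl-cholesterol uptake. More flasks cannot help. She should repeat with both probes, using excitation/emission settings of 330/400 nm for pyrene and 470/530 nm for NBD. A fall in pyrene alone supports specific inhibition.

Labs disagree, however, and NBD uptake can drop with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages. Before calling it passive, she should test its response to carriers, ezetimibe and transporter knockdown.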